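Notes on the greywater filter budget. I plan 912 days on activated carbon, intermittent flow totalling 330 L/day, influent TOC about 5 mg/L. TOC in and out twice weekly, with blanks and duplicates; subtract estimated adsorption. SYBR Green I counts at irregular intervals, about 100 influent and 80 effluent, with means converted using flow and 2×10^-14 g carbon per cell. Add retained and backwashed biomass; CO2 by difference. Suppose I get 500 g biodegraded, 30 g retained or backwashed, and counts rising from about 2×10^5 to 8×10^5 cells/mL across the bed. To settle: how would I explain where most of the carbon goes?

Most of the biodegraded carbon is respired to CO2: roughly 466 g of the 500 g, or 93% by difference. About 6% is retained or backwashed biomass, and under 1% leaves as cells in the effluent.

Total throughput is 330 L/day for 912 days, or about 300,000 L. The bed adds 6×10^5 cells/mL, giving a net export of about 1.8×10^14 cells. At 2×10^-14 g each, that is about 3.6 g of carbon.

Could my irregular counts miss enough washout to change this, particularly bursts when flow restarts? For biomass to reach even half of the 500 g, washout would have to be about 220 g, some 60 times my estimate. The effluent would need to average nearly 4×10^7 cells/mL over the whole run, or carry far larger bursts that escaped all 80 samples and the twice-weekly TOC readings. That is not plausible. Even a fivefold underestimate gives only 18 g of washout and leaves about 90% as CO2, so the sampling schedule is adequate for this question.

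The split also makes biological sense. A long-lived biofilm on a dilute feed spends much of its substrate on maintenance, and cells that die or are grazed are respired in turn. Net biomass yield over two and a half years is therefore low, and the filter works mainly by mineralising the carbon it degrades.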